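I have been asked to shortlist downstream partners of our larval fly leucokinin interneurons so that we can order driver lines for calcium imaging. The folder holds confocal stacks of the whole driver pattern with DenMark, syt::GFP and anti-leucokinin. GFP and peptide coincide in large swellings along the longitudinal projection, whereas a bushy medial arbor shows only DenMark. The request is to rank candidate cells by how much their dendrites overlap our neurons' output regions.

I should keep the medial arbor in the search until I have tested it for clear-vesicle output. In a peptidergic cell, syt::GFP may chiefly report dense-core vesicles. The bright swellings are full of peptide, so they cannot tell me whether small classical synapses would show up elsewhere. A mask drawn from that channel could discard every medial target.

First I will trace single-cell clones with a membrane marker, since one cell's axon crossing another's dendrite could imitate a mixed branch.

Then comes the comparison that matters most. I will add nsyb::GFP and read it against peptide, syt::GFP and DenMark in every region. Dscam17.1::GFP could substitute for DenMark, but GFP::shal2 might miss fine twigs.

I will score input, synaptic output and peptide release separately. DenMark with nsyb::GFP and no peptide suggests input plus synaptic output. All markers together suggest peptide release as well. Peptide-rich swellings without DenMark suggest peptide output, often non-synaptic, so their targets need not touch them. DenMark alone suggests input once both vesicle reporters have been tried. Faint, even label along the primary neurite is probably transport.

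Disputed regions go to serial-section immunogold electron microscopy, where I will require clustered clear vesicles or a dense bar facing a postsynaptic thickening, because T-bars may be rare. An active-zone reporter is a reasonable interim check, though unvalidated here. If our antibody fails on sections, I can express a peptide with a proven antibody, provided its native projections are distinguishable. To catch exocytosis, I will use 0.4% tannic acid for 30 minutes before fixation. I must also sample between swellings and remember that peptide-poor profiles often escape labeling.

The reporter preferences are inferred from staining in one cell class, and our arbor may prove purely receptive. For now, medial candidates stay on the shortlist as provisional.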